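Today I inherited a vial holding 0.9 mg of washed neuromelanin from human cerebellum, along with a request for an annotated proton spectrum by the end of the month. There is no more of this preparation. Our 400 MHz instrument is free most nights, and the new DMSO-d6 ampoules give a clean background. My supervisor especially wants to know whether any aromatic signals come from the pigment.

I must save the pellet. Clean solvent says nothing about compounds clinging to the powder, and with perhaps 5% dissolving, they could pass for pigment. That low yield also means overnight runs with WATERGATE. I'll stir very gently in 0.7 mL for two days, skip sonication, centrifuge and record, then repeat three times on the same solid with fresh solvent. An aromatic peak at 7.2 ppm will probably fade away, so I mustn't call it melanin. Labels go on only after I see what persists and DOSY flags anything diffusing faster than dolichol at 5.1 ppm.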